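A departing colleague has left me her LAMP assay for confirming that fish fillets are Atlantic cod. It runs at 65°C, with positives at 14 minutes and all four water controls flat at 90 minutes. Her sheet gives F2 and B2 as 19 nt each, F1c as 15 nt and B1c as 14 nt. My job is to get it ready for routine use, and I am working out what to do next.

I will go straight to ordinary validation with these primers. An inner primer redesign is worth considering when F1c and B1c are the conventional 20-22 nt, since shortening both can improve speed or background. Hers are already 15 and 14 nt, within the range such a screen would explore, and the reaction is quick with quiet controls. There is no excess length to remove. I will run about 20 negatives, test related fish species and measure the detection limit with a dilution series in fillet extract.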